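When does a weak signal mean only that a reagent stayed outside? Brief acid treatment kills Staphylococcus aureus completely, yet reveals far fewer of its peptides by mass spectrometry than smashing the cells with beads. The bacterium's wall may remain partly intact.

Likewise, an oily insecticide can dissolve perfectly and still do little to citrus psyllids. A trace of surfactant uncovers its potency, probably by helping it spread over and cross waxy surfaces. Each measurement seems to depend on the wrapping as well as the contents.

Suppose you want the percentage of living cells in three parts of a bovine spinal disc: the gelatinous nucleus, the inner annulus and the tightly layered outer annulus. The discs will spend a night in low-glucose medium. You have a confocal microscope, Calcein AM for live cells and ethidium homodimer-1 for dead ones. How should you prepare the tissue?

These cells are wrapped too, with collagen in place of wall or wax. If the live dye falls short, the densest region will seem to have starved.

In outer annulus it does fall short, probably through poor penetration, while ethidium still stains. Cutting small is insufficient: healthy pieces can read about 3% viable, compared with about 90% after enzymatic loosening.

Beads would destroy the cells, so give 3–5 mm pieces an hour at 37°C in 1 mg/mL Collagenase P before an hour in the dyes. Process freshly dissected tissue from all three regions alongside, expecting more than roughly 85% viability. Include killed tissue too, but only the fresh controls can show that living cells are being overlooked.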